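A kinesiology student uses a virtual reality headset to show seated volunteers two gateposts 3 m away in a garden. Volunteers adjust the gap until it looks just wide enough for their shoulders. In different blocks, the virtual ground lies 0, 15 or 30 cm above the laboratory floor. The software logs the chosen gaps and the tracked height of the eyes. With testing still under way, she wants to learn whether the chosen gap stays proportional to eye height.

Question 1. Why is tracked height minus ground offset not enough?

Answer. Tracking locates the eyes, but it does not show where the wearer feels eye level to be in the garden. In a displayed scene, experienced eye height can differ from geometry by something like a quarter in either direction, which rules out a standard correction. Felt eye level may also climb with the ground. Subtraction then exaggerates the manipulation, and someone who scales perfectly appears to scale weakly.

Question 2. How should she obtain the missing quantity?

Answer. After the gap trials, she presents each garden again with the same seat, posture and headset fit, holding the gap at 90 cm. Each volunteer moves a thin horizontal line to their perceived eye level. She averages six to ten settings per person and ground level, half starting from above and half from below. Scene order is random, and a blank field checks for bias unrelated to the garden.

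For a line on a fixed vertical plane at distance d, she measures h on that plane, from the projected base of that condition's posts to the mean setting. With posts at distance D, subjective eye height is H = hD/d. Drawing the line at the posts makes H equal h. She separately records the setting relative to the vanishing point, since eye level can go up while H goes down.

Question 3. How does she test proportionality?

Answer. She divides each person's gap A by the matching H, and also by geometric eye height, all in centimeters. She reports both ratios, with confidence intervals for within-person differences between ground levels. Scaling predicts no difference. She also divides the proportional change in A by that in each eye height, expecting one for full scaling. Support for subjective scaling is thin, so neither ratio is guaranteed to hold steady. Cues such as ground texture may contribute to what remains.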